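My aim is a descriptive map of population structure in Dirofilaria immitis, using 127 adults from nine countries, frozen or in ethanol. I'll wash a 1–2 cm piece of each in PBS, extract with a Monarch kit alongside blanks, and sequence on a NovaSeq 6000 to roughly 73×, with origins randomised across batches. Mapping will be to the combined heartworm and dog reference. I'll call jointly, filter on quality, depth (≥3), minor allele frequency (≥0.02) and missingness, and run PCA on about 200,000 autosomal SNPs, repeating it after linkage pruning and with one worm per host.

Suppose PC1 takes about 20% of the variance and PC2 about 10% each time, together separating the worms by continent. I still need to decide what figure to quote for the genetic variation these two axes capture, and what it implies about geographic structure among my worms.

PCA divides genotype variance among orthogonal axes, so their shares of the total add. Large linked blocks or siblings from one dog could inflate a leading axis, but the shares and grouping survive both pruning and keeping one worm per host, so neither explains this result. With 127 unstructured worms, each axis would carry only roughly 1%.

I will quote about 30% of the variance in the filtered autosomal SNPs, with 20% on PC1 and 10% on PC2. This indicates strong geographic structure, with continent of origin marking the dominant pattern among these worms. The other 70% lies on the remaining axes, including finer structure and individual differences.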